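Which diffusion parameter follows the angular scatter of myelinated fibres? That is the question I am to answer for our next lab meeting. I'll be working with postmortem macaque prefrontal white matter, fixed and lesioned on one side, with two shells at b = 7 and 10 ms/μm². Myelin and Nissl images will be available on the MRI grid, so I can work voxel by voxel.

Myelin dispersion climbs as myelin density drops, and it tracks Nissl dispersion too. Fitted by itself, it therefore yields mixed slopes, which convincingly mimic intra-axonal signal giving way to extra-axonal signal. Adjusting for the other stain measures brings out fibre dispersion instead.

So my design matrix needs an intercept, both densities and both dispersions, with per-shell directional mean and anisotropy as responses. I'll score model predictions against the myelin dispersion coefficients, then inspect an overlay, since winning doesn't guarantee fitting. I'll present a close match as the answer and a poor one as unexplained.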